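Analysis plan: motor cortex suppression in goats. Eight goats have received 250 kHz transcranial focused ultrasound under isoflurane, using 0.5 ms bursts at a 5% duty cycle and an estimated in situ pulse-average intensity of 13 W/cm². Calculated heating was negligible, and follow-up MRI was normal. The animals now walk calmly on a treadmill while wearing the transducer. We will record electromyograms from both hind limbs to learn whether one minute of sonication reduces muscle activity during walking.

Intensity will be set separately for each awake goat. The anesthetized sessions addressed tissue safety, but could not reveal head shaking or startling, which would contaminate the recordings.

Before data collection, each goat will receive about ten seconds of sonication. If it reacts, we will lower the intensity and repeat until it remains undisturbed. We will provisionally expect about a third of the original setting, or 4–5 W/cm². That expectation rests on limited evidence from sheep, so the goats' own behavior will decide.

Each final in situ intensity will be logged as free-water intensity multiplied by goat skull intensity transmission, and reused for that animal's off-target control. On-target, off-target and no-ultrasound sessions will be randomized, with video used to exclude unrelated movement.

The outcome is mean rectified amplitude in 30-second segments, expressed as 100 × (segment − baseline) / baseline. We will conclude that the tolerated dose works if the contralateral limb shows a reversible decrease, perhaps only several percent, that is absent in both controls.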